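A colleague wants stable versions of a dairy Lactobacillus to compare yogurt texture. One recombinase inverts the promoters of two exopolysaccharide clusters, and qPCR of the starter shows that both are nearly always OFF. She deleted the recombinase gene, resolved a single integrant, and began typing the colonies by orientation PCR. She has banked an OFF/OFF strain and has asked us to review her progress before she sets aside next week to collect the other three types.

Most people would simply type more colonies, but deletants keep their ancestors' orientations, so expect more OFF/OFF. She should instead put the recombinase gene on a replicating plasmid in her banked strain, which can even out the bias. Once PCR shows both orientations well represented at each promoter, she should passage without antibiotic and type the sensitive colonies. Losing the plasmid fixes each cell's new combination. This approach rests on one Bacteroides enzyme, so she should verify plasmid loss and stable orientations, keeping allelic exchange in reserve.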